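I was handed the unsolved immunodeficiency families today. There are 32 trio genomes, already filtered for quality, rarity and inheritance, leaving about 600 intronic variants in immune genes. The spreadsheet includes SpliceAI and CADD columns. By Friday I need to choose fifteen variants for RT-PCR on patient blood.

Sorting is tempting, but branchpoint variants can score zero in SpliceAI, so even relaxing my cutoff could lose them. I'll run all 600 through BPHunter, keeping hits at the branchpoint or two preceding bases that score at least 3. I'll rank those separately, with motif deletions and branchpoint or −2 changes first, especially at an intron's only branchpoint. I also need to flag new acceptor dinucleotides between branchpoint and natural acceptor, even weak ones. Both groups get protected slots, and I mustn't re-sort the final fifteen by SpliceAI.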